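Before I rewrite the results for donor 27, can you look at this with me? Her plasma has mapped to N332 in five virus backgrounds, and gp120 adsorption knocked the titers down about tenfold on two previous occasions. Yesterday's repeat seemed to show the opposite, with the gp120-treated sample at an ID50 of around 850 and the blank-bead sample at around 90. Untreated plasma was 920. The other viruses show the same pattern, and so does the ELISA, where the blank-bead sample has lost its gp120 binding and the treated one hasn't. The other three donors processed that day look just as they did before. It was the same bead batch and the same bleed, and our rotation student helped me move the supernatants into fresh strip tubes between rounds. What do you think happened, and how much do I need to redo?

Donor 27's treated and blank samples were almost certainly swapped. The numbers are her usual result reversed, and blank beads shouldn't selectively remove gp120 antibodies. The ELISA agrees because it used the same supernatants, which puts the error before the assay plates, and the other donors show that the beads worked.

My best bet is a reversed strip or label at the final transfer. A swap between rounds would usually expose both samples to gp120 beads and deplete both. The other possibility is that her two tubes received the wrong beads throughout. If you kept the used beads, stain them with a labeled gp120 monoclonal, since signal on her "blank" beads would confirm that. Otherwise, check the tube labels with the student while memories are fresh.

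I'd redo only her adsorption, using a fresh aliquot with untreated, blank and gp120 arms. Run the ELISA first, then neutralization on one or two viruses, or the full set if you need this replicate for a figure. If it reverses again, test both bead stocks with a control monoclonal.

Leave the N332 conclusion as written. Record yesterday's run as excluded for a suspected swap rather than relabeling it, and if plasma is scarce, the two earlier adsorptions are enough. Next time, use different colored strips for each arm and mark one end.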